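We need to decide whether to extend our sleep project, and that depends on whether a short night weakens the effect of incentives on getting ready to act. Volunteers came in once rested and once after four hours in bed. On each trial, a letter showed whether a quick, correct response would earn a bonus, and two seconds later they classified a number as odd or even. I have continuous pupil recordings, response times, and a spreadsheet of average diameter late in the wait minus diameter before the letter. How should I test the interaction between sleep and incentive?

First replace the spreadsheet averages with the rate of dilation around the number's arrival. With a predictable wait, people appear to summon effort just in time, and the pupil trails behind. Average diameter may therefore show little incentive effect even after a full night, leaving you nothing for sleep loss to reduce. You could drop the project because of an insensitive measure.

1. Clean out blinks and align the recordings to number onset. Keep your performance-based bonus in any extension, since unconditional payment is likely to produce a much weaker effect.
2. Pool all conditions and both visits, locate the beginning of the final rise, and lock that as your start. Expect it near −700 ms.
3. Stop at +300 ms, as cognitive responses to the number need about 400 ms to emerge. Use +200 ms if the number could provoke a light reflex.
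4. For each volunteer's average trace in each of the four conditions, calculate slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², with p as diameter and t in seconds. No baseline is needed.
5. Subtract the no-bonus slope from the bonus slope at each visit. Compare these differences between visits with a paired test, and base your decision on the estimate and its confidence interval.

The window rests on thin evidence, so verify that the rise is nearly straight and that small boundary changes preserve the interaction's direction. Also re-baseline to the last 500 ms before the number. Separation within 200 ms after onset points to preparation, although it is the same rise viewed another way, and later differences may inherit it.

Effort is a more convincing explanation if steeper slopes accompany quicker answers and size differences fade before any feedback. An extension could test whether unconditional bonuses weaken the effect. Arousal remains a possible contributor, especially with sleep loss. Retain your spreadsheet measure as a secondary outcome.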